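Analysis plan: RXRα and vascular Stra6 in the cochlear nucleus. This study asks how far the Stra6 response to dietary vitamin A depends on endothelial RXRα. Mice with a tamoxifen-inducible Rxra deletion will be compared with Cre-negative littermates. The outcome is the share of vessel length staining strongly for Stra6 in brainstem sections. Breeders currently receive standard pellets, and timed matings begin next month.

Withhold vitamin A first, delete Rxra second, and refeed last. Stra6 already induced by pellets can linger for weeks after deletion, making a necessary receptor look dispensable.

Depletion will run from embryonic day 14, with tamoxifen at four weeks. At five weeks, mice will receive 14,000 IU/kg for one week to recover control expression, while some of each genotype stay depleted. We will report dependence as 1 − (knockout induction / control induction), where induction is refed minus depleted signal. Because this schedule is unvalidated for RXRα, we will confirm deletion, low baselines and control recovery.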